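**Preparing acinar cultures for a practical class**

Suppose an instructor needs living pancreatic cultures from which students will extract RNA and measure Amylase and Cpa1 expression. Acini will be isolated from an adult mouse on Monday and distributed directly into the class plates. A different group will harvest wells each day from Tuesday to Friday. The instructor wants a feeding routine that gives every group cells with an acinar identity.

The history of the cells determines the routine. Acinar cells that have been expanded as duct-like organoids need two stages to recover enzyme expression. They receive 10 µM dexamethasone with 0.2 µM picropodophyllin for four days and spend four more without them, since uninterrupted exposure prevents the strong late induction of enzyme transcripts.

The class cultures undergo no expansion. They only have to retain the identity they had on Monday, and an unchanging maintenance medium without those two drugs achieves this for seven days or more.

To prepare it, supplement Advanced DMEM/F12 with B-27, HEPES and GlutaMAX. Add N-acetylcysteine and nicotinamide to 1 mM each, DAPT to 5 µM, CHIR-99021 to 4 µM and CP-673451 to 0.25 µM. Then add JNK-IN-8, IDE1, DMH1 and tofacitinib to 2 µM each, and Y-27632 to 10 µM. Leave out EGF.

A portion of Monday's isolate provides reference RNA for all groups. The instructor should plate the remainder in this medium and feed with it through Friday.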